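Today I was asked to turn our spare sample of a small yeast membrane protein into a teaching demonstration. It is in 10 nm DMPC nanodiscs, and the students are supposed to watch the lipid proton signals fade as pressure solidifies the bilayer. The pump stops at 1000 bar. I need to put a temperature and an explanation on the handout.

Ordinarily I would choose 35 °C to ensure a fluid start, but that ignores the protein. One copy can push gelation 600–650 bar higher, like ten extra degrees, putting the midpoint near an unreachable 1250 bar. I'll try 25 °C, expecting roughly 600 bar. Those figures belong to one β-barrel, so I'll rehearse with our actual sample, find the acyl-chain intensity inflection and cool if the signals stay strong. My handout will say that the outer lipids gel while, according to simulations, the two shells hugging the protein stay largely disordered.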